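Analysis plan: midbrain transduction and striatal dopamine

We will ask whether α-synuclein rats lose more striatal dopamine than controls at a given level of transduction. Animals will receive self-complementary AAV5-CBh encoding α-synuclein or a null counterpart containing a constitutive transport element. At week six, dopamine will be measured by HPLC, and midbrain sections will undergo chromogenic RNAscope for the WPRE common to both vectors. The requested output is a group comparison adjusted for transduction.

A quick regression on WPRE density would treat controls as having received less vector, which may be false. This null stains less densely even when dosed half again as high, for reasons still unresolved. Adjusting for density could therefore credit part of the α-synuclein effect to delivery.

Before modeling, we will do the following:

1. We will equalize titers by droplet digital PCR and verify them across replicate dilutions, expecting the staining difference to persist.
2. We will record each rat's anatomical coverage, since spread appears on inspection to follow dose.
3. Because coverage might overlook a weak lot, we will compare tissue vector DNA and WPRE signal in a few satellite rats before degeneration. Matching DNA will support matching delivery, though not necessarily matching genome activity.

Lower null DNA will pause the analysis for a review of the lot and injections. Agreement in both measures will justify density comparisons at the satellite time point only. With equal DNA and weaker null signal, we will retain the doses and compare dopamine by group, reporting coverage and omitting density as a covariate.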